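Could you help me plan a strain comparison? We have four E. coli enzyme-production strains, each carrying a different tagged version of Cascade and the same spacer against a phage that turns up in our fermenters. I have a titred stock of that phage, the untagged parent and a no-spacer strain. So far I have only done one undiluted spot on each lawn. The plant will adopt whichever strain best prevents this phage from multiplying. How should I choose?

A choice based on those undiluted spots could reject a well-protected strain, because concentrated phage can clear a lawn without forming individual plaques. You need a dilution series.

Plaque assays can mislead when the aim is to tell faint DNA interference from none, and that question calls for plasmid transformation. Your plant is choosing on phage protection, however, so plaques measure the property you need.

Grow all six strains with the cas expression conditions used in production, and pour soft-agar lawns at matched cell densities. Spot equal volumes of tenfold phage dilutions, incubate, and count wherever plaques are separate. Divide each strain's titre by the no-spacer titre to obtain its efficiency of plaquing. Repeat with three independent cultures, confirming each time that the parent is protected. Where no plaques appear, report the detection limit.

Take forward the strain with the lowest reproducible efficiency, and confirm its growth and enzyme yield in a small culture challenged with the phage. Any strain that plaques like the no-spacer control can be dropped as unprotected.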